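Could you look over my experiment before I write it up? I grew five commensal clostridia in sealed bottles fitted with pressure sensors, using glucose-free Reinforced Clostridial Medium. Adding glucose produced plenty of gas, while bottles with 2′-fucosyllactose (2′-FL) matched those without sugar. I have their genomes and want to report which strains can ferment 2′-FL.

Your broth may conceal 2′-FL use even though glucose ferments well. First inspect any GH95 fucosidase: it implicates the medium mainly if it is predicted to be secreted or accompanied by a fucosyllactose transporter. Then run your broth alongside yeast-Casitone medium for 48 hours with 1% 2′-FL, giving each no-sugar, glucose and uninoculated controls. Measure remaining sugar by thin-layer chromatography, whatever the pressure does. Sugar loss with extra growth or fermentation in either medium establishes use. Evidence for this masking covers just one species, so call your strains "undetermined" until retested.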